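Two microlitres is reportedly all that a rapid Nanopore sequencing preparation tolerates of DNA in Qiagen's EZ1 elution buffer. Pipette more to reach the recommended mass, and you can get a poorer library, possibly because the buffer's sodium azide inhibits the reaction. The evidence is thin, but the advice is to cap the volume.

Notice that you never add just your target. You add its surroundings too, and those can shut down the reaction you depend on.

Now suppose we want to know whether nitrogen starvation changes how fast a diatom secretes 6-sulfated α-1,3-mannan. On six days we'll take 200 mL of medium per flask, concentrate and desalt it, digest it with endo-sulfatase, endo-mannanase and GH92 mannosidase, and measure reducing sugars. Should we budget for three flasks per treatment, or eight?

Before counting flasks, ask what else enters the digest. Our counterpart of the elution buffer is the rest of the exudate, retained alongside the mannan. Eight flasks could agree beautifully on zero, and we'd conclude that starvation does nothing. Replication cannot remove an error that every replicate shares.

Active enzymes can fail entirely on this material, possibly because sulfated glycans such as fucans bind them. Such a negative is inconclusive. And unlike the sequencers, we have no known safe volume. What works is anion exchange.

So budget for a column run per sample. Start by washing with 1.35 M NaCl and eluting with 2.5 M, then desalt. Measure recovery, expecting roughly 80%, and check negatives with added mannan. Stay with reducing sugars, because the product is mostly mannose-6-sulfate, which needs a further, exo-acting sulfatase to become free mannose. Then choose your flask number from the scatter in a purified pilot.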